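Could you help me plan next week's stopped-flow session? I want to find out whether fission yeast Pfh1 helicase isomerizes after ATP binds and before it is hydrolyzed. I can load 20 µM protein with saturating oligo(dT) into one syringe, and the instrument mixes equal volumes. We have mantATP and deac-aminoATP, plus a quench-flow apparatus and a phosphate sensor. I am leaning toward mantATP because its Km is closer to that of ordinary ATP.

Matching Km is the customary way to choose, but it ignores what the label does after cleavage. Diphosphate that drifts off becomes dimmer, and this can flatten the very rise you hope to see. I would let product affinity decide.

Start with mantADP and deac-aminoADP. For each, measure binding to Pfh1-DNA across several concentrations to get kon, then chase with plain ADP to get koff. Their ratio, koff/kon, is Kd.

Your cell will contain 10 µM enzyme, so retention is about 10/(10 + Kd), with Kd in µM. A value of 2 µM keeps 83% bound, while 20 µM keeps only a third. Take the tighter product, provided its triphosphate is cleaved and binds several times faster than the subsequent step. Either label could win with your protein.

Next, shoot 2 µM final triphosphate, and compare the endpoint with a matching diphosphate shot. Collect cleavage and phosphate time courses too. If they track a slow fluorescence phase, use the equivalently labeled ATPγS and verify that it remains uncleaved. A persisting phase supports prior isomerization, particularly if its rate saturates with enzyme and it survives with a single label isomer.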